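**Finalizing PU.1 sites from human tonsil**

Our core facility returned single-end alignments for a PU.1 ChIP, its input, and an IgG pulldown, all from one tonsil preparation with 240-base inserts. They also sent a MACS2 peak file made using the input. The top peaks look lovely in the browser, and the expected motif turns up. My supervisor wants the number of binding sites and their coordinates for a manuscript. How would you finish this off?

**Accepted answer**

Hold off on quoting that number. Your best peaks would probably appear under any settings, and they can account for the motif result even if most of the file is noise. When MACS2 receives an input, it stops estimating local background from the ChIP. Gaps or unevenness in that input can then promote unremarkable stretches to peaks, and these may greatly outnumber the solid sites.

1. Lock the fragment length with `--nomodel --extsize 240`, so that a faulty estimate cannot drive the result.
2. Produce three versions at `-q 0.05 -g 2.7e9`, one using input, one using IgG, and one with no `-c` argument. All other options must match. Take blacklisted regions out of each.
3. Look at their sizes and intersections. A control that gives several times the uncontrolled total has some explaining to do.
4. Tighten the cutoff to `-q 0.01`, and separately switch to `-g 2.45e9`. Big shifts tell you that much of the list sits at the threshold.
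5. Give the peaks exclusive to each version their own quality check, with the common peaks as a benchmark. Measure how far ChIP coverage at the summit exceeds that on either side. Then ask whether the PU.1 motif is more frequent than in comparable random intervals. Base your decision mainly on this step.
6. Stick with a control if its extra sites are sharp and motif-rich, or if its main effect is removing artifacts. If the extras are largely flat and motif-poor, publish the uncontrolled version after discarding sites where a control shows the same pileup.
7. Check that recognized PU.1 targets are still there before annotating, and put the total from each run in your supplement.

Your facility's file may turn out to be fine. This behavior has been documented only narrowly, which warrants checking an input but not abandoning inputs. You would still want a good one for broad histone marks or a lymphoma with amplifications.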